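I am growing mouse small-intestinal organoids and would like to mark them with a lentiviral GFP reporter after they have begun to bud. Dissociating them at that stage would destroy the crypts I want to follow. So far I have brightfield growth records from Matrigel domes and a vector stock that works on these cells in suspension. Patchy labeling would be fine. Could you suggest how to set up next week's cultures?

Start them near the surface of a cold 1:1 mixture of Matrigel and packed 0.5 wt% alginate microgels. Set it at 37 °C, then add vector to the medium once buds appear. Set Matrigel alone blocks nearly all transduction, whereas this composite can allow most organoids to be labeled, despite what bulk alginate's tight mesh suggests. Keep those proportions, because more alginate makes crypts shorter and wider. The labeling evidence comes from breast cancer organoids only, so first test your intestinal line alongside pure Matrigel, suspension-transduced and vector-free controls.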